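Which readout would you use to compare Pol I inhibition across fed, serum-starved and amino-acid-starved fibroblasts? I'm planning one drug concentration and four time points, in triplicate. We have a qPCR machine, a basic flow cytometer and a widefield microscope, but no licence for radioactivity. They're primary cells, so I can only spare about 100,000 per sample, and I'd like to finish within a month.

I'd use RT-qPCR for 47S pre-rRNA, with published primers near the start of the 5′ ETS. In fed cells that region is removed within minutes, so its abundance tracks Pol I transcription fairly well, and 100,000 fibroblasts should give ample RNA.

Three media, drug and vehicle, four times and triplicates make 72 samples, or up to 7.2 million cells. I'd run three independent experiments of 24 samples as follows.

- Seed about 50,000 cells per well in 12-well plates and keep them subconfluent, since contact inhibition lowers Pol I activity.
- Start with 24 hours in 0.1% serum, or two to four hours without amino acids. Use dialysed serum for both amino acid starvation and the fed control, since ordinary serum supplies amino acids.
- Harvest at 0.5, 1, 3 and 6 hours, lysing directly in the well. Use a low-input column with DNase, then reverse transcribe about 100 ng with random hexamers.
- Include no-RT controls, because rDNA has hundreds of copies per cell.
- Normalise to two reference transcripts that hold steady in your media, with TBP and PPIA as candidates. Avoid ribosomal protein genes.

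Express each treated sample relative to both its time-matched vehicle in the same medium and the fed vehicle. Starvation can lower the baseline, so a smaller fold drop may just mean there was little left to inhibit. A control with 50 ng/mL actinomycin D in each medium should show you that floor, provided a higher dose lowers it no further.

Spend week one checking primers and references and choosing a dose that inhibits fed cells by about 70%, since saturation hides differences. Try it in the starved media too, because glutamine-deprived cancer cells can need more CX-5461 to lower pre-rRNA, though fibroblasts and other drugs may differ. If nothing falls, test up to tenfold more before calling the cells unresponsive. That leaves two weeks for experiments and one for repeats.

Starvation can also slow pre-rRNA processing, even raising its level while synthesis falls, so confirm one time point on your widefield with a 30-minute pulse of 1 mM EU, measuring nucleolar signal. EU is better for seeing variation between cells, though starvation can alter its uptake. I'd skip flow, which cannot separate nucleolar from nucleoplasmic labelling.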